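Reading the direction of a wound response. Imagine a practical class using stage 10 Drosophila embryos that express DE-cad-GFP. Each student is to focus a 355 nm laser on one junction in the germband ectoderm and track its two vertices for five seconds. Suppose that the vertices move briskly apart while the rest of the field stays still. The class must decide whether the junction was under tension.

Tensed structures recoil from a cut, whereas compressed surroundings move into it. That reading needs care in the amnioserosa, where nuclei extend beneath neighbouring cells and occasional outward movement accompanies nuclear damage, a link based on correlation only. These students, however, are cutting the germband, whose recoil is valid evidence of tension and serves as the reference for true recoil. The junction marker is sufficient. They should measure the increase in vertex separation, divide by the elapsed time to obtain the mean recoil speed, and conclude that the junction was under tension.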